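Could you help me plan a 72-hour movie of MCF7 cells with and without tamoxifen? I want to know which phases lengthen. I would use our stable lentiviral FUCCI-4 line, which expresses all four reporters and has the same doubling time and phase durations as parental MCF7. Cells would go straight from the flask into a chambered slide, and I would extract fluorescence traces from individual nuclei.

Use the line you have. The worry with FUCCI-4 arises when you build a new stable line for timing work, because H1-Maroon1 may slow proliferation, a concern in transduced U2OS cells. Deleting that marker before packaging is then a cheap precaution. Your cells already match their parent in both growth and phase lengths, so rebuilding would correct nothing.

Seed treatment and vehicle chambers from the same flask, sparsely enough to leave room for three days of growth. Let the cells attach, add tamoxifen or vehicle, and record all four channels about every fifteen minutes with the gentlest illumination that gives clear nuclei. Keep temperature, carbon dioxide and acquisition settings the same across chambers.

Segment on H1-Maroon1, which helps you follow chromatin through division, and read phase transitions from the Cdt1, SLBP and Geminin traces. Treat phases still unfinished in the last frame as censored, so that slow cells stay in the analysis. Repeat with independent cultures, and compare each phase's duration between tamoxifen and vehicle.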